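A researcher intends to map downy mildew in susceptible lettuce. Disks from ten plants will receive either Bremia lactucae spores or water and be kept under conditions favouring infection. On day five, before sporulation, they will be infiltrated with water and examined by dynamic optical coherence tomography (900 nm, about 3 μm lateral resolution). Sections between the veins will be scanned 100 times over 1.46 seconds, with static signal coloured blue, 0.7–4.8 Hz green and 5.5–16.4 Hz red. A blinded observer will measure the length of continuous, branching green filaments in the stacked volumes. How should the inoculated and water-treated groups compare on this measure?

Dynamic optical coherence tomography responds to the movement of scatterers. Cell walls should be largely static and appear blue, whereas living Bremia hyphae contain moving cytoplasm and organelles that should produce fluctuating speckle. The scan rate, about 68 per second, covers both frequency bands, and hyphae roughly 10 μm wide are resolvable. Water infiltration reduces scattering from the air spaces, and by day five a susceptible host should be well colonised even without sporulation.

The main concern is that green indicates motion and does not identify an organism, so plant activity or optical artefacts might be scored as hyphae. To erase the difference, these would have to form long, branching paths comparable in extent to the mycelium. Mesophyll cells are mostly vacuole, and their moving cytoplasm should give rims or patches confined to individual cells. Veins are the most plausible branching mimic, but the scans avoid them. Vibration and tails beneath moving scatterers tend to produce broad bands or axial streaks, which are unlikely to connect into tubes winding between cells. The water-treated disks also measure this background directly. Infection could alter host cell activity, but that would hardly create a filamentous network.

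The inoculated disks should therefore show a much greater length of continuous, branching green filaments, with water-treated disks at or near zero apart from occasional short false traces. Lengths will vary with local colonisation, and are best read as active hyphae within the imaged depth.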